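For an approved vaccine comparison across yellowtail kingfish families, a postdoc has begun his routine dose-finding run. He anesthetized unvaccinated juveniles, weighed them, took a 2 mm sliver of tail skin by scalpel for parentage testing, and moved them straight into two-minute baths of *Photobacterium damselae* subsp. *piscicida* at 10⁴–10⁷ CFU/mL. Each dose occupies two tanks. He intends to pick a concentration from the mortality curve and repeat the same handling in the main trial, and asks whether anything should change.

The parentage sample leaves every fish with a small, fresh tail wound as it enters the bath. Short immersions are unreliable in kingfish whose skin is unbroken, because few bacteria seem to get in and stronger suspensions make little consistent difference. His fish already have a uniform way in, so he needs no further cut and can read the titration in the normal way.

He should confirm the bath concentrations from plate counts, see that mortality climbs with dose in both sets of tanks, and take the concentration giving about 60–80%. In the main trial, sampling should keep the same size and timing, with the operator unaware of vaccination status.

The marked groups can then be divided evenly among common tanks, as transmission between tankmates appears minor. Sampled fish given a sterile bath, some housed with them and some on separate water, will expose any spread or handling losses. After euthanizing moribund fish and checking infection by kidney culture and PCR, he can express protection as 100 × (1 − vaccinated mortality/control mortality). That figure may omit protection acting at the skin, but his plan is sound and should go ahead.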